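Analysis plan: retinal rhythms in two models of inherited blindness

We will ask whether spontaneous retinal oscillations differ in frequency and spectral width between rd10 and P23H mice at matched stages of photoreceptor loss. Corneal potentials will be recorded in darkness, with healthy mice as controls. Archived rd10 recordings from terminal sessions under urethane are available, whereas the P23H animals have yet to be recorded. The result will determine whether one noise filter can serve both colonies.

Both strains will be recorded afresh under ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with 10% ketamine supplements and no benzodiazepines. The archive will be excluded. In rd1 mice, urethane lowers the frequency by several hertz and shrinks the width from about 5 Hz to about 1 Hz, so mixing anaesthetics could create a false strain difference. That evidence is slight and may not transfer exactly, so any use of urethane data would first require a comparison within each strain.

Because peaks near 5 Hz lie close to breathing artefacts, ventilation will be slowed gradually to 60 breaths per minute on pure oxygen while gas exchange is monitored. Any paralysis will follow surgical anaesthesia, with a previously established top-up schedule and continuous heart rate monitoring.

We will average spectra from clean five-second epochs filtered at 1-45 Hz, then fit log power with an aperiodic background and Gaussians. Centres (means) and widths (2.355 standard deviations) will be compared by animal. Peaks that appear in controls or track breathing or heartbeat will be rejected.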